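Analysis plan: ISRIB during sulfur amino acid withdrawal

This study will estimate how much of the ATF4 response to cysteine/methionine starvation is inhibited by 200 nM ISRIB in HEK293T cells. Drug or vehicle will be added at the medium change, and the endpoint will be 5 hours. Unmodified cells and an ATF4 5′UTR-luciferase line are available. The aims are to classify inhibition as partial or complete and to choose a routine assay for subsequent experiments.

The primary outcome will be endogenous ATF4 on a Western blot of unmodified cells at 5 hours. Luciferase will not decide the classification, because under this starvation ISRIB fully blocks the reporter's weak induction at 7 hours, whereas induced protein persists at 5 hours. Both are blocked under ER stress, so agreement there will not count as validation. The discrepancy is unexplained. Blotting is chosen because it detects the persisting protein, without proof that it performs better when samples are matched.

Fed, starved and tunicamycin-treated (2 µg/ml) cultures will each receive vehicle or ISRIB. Unsaturated bands will be normalized to a loading control. The fraction of induction remaining will be calculated as (starved with ISRIB − fed with ISRIB) ÷ (starved with vehicle − fed with vehicle). A blocked tunicamycin response will be accepted as evidence of active compound, regardless of any band under starvation.

The reporter will be assessed separately for routine use.

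1. Reporter cells will be prepared in the same six conditions, in triplicate, with ISRIB at 200 nM.
2. Luciferase and ATF4 protein will be quantified together at 5 hours.
3. Two controls must pass. ISRIB must block both tunicamycin responses, and starvation must raise both signals far enough above replicate scatter to separate partial from complete inhibition.
4. If the controls pass and the fraction remaining is similar for both readouts, the reporter will be adopted for this cell line, dose and time alone. Any other outcome will mean continued blotting.

This assessment will be interpreted as a test of agreement, and no mechanism will be inferred from it.

Inhibition will be classified as complete only if starvation clearly induces endogenous ATF4 and ISRIB holds it at the fed level. A band that is reduced but still induced will be classified as partial inhibition, whatever the luminescence shows.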